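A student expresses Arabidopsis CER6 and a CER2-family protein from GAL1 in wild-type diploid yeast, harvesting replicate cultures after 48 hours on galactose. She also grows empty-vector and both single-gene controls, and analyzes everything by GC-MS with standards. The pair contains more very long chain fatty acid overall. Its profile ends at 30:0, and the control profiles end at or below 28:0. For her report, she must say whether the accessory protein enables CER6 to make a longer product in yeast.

**1. When can a galactose experiment give the wrong impression of an accessory protein?**

It can mislead when existing products increase but nothing longer appears, inviting the conclusion that the protein controls only quantity. Maize pairs can stop at 28:0 after two days under GAL1, yet reach 30:0 under the constitutive GPD promoter. A missing product therefore calls for a repeat with GPD, glucose and 72 hours of growth in a wild-type diploid.

**2. Does this student need that repeat?**

She does not, because her pair already makes 30:0 and none of her controls does. The concern is that culture conditions may hide extension, and hers have revealed it. Galactose induction is known to work for Arabidopsis pairs. Since the controls received the same sugar for the same time, the medium alone cannot explain the new peak. Recloning would add work without being needed for the question she was asked.

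**3. How should she finish the analysis?**

She should proceed in the ordinary way. First, she matches the retention time and mass spectrum of the new peak to the 30:0 standard. Second, she uses a dilute standard to check that a trace would have been visible in the controls, and verifies that comparable amounts of material were analyzed. Third, she confirms that the peak appears in each replicate of the pair and in no control. Fourth, she tabulates total amount separately from longest chain, since the latter is what supports extension. Fifth, she confirms the finding in another diploid strain with the same galactose protocol.

She can then report that the accessory protein enables production of 30:0 with CER6 in yeast, giving the promoter, medium, time and host. That statement does not claim that 30 carbons is the greatest possible length or that the proteins bind each other. Yeast components may contribute, so conclusions about the plant need mutants or complementation.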